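A treatment can give a sample an optical signal of its own, in the very channel reserved for the target. My reading on cochlear imaging makes this concrete. Damage can brighten tissue that contains no calcium indicator, probably because supporting cells shrink and alter its optics. The brightening lasts about as long as a real calcium response, so it can exaggerate one while looking entirely plausible.

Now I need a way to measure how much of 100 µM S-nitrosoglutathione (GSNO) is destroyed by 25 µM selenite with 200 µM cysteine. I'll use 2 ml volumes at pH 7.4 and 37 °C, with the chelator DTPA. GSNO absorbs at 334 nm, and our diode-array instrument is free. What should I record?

I too would be disturbing a sample and crediting the whole signal to one reporter, so anything the disturbance creates would be miscounted. Selenite and cysteine are my injury, and their absorbing products are my brightening. I'd overestimate the GSNO left, perhaps calling a complete reaction half complete. The imagers compare with indicator-free tissue, but I can't assume that a GSNO-free blank is subtractable, because GSNO may change which products form.

What helps is a particular fact about this chemistry: GSNO goes within about five minutes, and A334 then rises to a product plateau, which A500 correction doesn't cancel. I'll record a starting spectrum, then one every 30 seconds for 30 minutes. The fractional drop to the lowest A334 − A500 will be my lower bound on decomposition, supported by checking that the band has gone.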